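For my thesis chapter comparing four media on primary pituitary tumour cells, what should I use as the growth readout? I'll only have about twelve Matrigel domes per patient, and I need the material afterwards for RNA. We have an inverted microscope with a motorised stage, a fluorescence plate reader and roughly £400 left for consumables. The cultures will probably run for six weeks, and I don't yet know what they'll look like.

I'd use weekly brightfield imaging of whole wells, with total cell-covered area as the main readout. It costs almost nothing, leaves everything for RNA and works whether you get spheres, loose clusters or spreading cells.

Plate three domes per medium from one well-mixed suspension, say 10,000 to 20,000 cells in 20 µL, one per well of a 48-well plate. Mix up the positions and fill the outer wells with PBS. On day 1 or 2, then weekly, tile each well at 4x with z-steps of 50 to 100 µm and fixed illumination. Include the floor out to the walls, since phaeochromocytoma cultures can form organoids outside the dome and you don't yet know whether yours will. If they do, measure that growth separately and keep it at feeds and harvest. Make focused projections in Fiji, segment them in ilastik and express each well as fold change from its own baseline. Keep the raw stacks so you can settle the analysis, blinded to medium, once you've seen the morphology.

Area can mislead because pituitary tumour cells often divide very little, clusters compact and fibroblasts can take over. Score clusters and spindle cells separately, and check the RNA for MKI67, the tumour's lineage factor (PIT1, TPIT or SF1) and COL1A1.

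As a second measure, I'd run resazurin at baseline, three weeks and about two days before harvest. Use 10% of a ready-made reagent for a fixed three to four hours, in the same basal medium throughout, with cell-free domes as blanks. Read the supernatant at 560/590 nm, then wash and refeed. It reflects metabolism, including that of fibroblasts, but becomes the better readout if cultures are too dense or dark to segment. Check first on spare cells that your seeding density gives a signal above blank.

Spend the remaining money on a low-input RNA kit, and expect to pool each triplicate. Freeze a day 0 pellet for comparison, and save spent medium at a fixed interval after feeding, since hormone output is a useful tumour-specific measure for functioning tumours. For statistics, your n is the number of patients, so average the domes and compare media within each patient.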